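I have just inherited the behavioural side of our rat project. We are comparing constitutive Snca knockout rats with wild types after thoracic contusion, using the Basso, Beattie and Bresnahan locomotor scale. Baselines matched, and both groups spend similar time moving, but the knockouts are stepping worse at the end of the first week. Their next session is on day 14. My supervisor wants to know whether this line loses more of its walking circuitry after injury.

Most people would check activity, find it normal, and blame tissue loss. But injury may expose weak dopamine drive that activity monitoring misses. I'll score both genotypes blind, inject the D1/D5 agonist SKF-81297 or randomized vehicle, rescore at 15 minutes, and compare after-minus-before changes. The evidence is thin and comes from mice, so their intraperitoneal dose of 1 mg/kg needs a rat pilot. If only knockouts improve, briefly and without moving more overall, I'll suspect surviving but underdriven circuits. No response would leave the question open. Either way, I need axon and neuron counts to judge tissue loss.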